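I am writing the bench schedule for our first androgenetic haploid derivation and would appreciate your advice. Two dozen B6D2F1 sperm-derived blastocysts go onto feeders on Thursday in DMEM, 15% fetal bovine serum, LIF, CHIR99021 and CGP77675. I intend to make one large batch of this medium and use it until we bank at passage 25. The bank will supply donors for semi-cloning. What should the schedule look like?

Make only a small batch, because serum should leave the schedule early. Plate as planned on Thursday, since outgrowths begun serum-free do not survive passaging. After the first or second passage, transfer the cells permanently to serum-free N2B27. Retain feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF at every stage.

Staying in serum until banking would gradually deplete H19 and IG-DMR methylation and lower your birth rates, however promising the early passages seemed. This schedule rests on limited evidence, so check both regions by bisulfite sequencing early and again before freezing.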